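Why might loading more sample achieve less?

When the protease Alcalase digests blood plasma, small solutes, possibly salts, depress the measured cleavage, especially at high loading. Diluting the plasma and enzyme together doesn't cure this, but removing the solutes by dialysis does.

In Nanopore sequencing, adding extra DNA extract can produce a poorer library. One kit's elution buffer reportedly inhibits the preparation, possibly through its azide, so users cap the volume. Each sample brings along something that obstructs the next reaction.

**Exercise**

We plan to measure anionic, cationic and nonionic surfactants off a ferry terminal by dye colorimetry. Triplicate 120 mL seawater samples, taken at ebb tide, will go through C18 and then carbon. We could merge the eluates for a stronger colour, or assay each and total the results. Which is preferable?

**Solution**

Merging also brings an obstacle along. Anionics from the C18 act on the cationic assay as the solutes act on digestion, and a fivefold excess can erase the signal. We could wrongly declare cationics absent. Particular to this chemistry, cationics also exaggerate cobalt thiocyanate readings of nonionics.

Capping the volume would leave the surfactant ratio unchanged, so the remedy is closer to dialysis: keep the partial separation that the cartridges provide. Dry each eluate alone and redissolve it in 4 mL of water. From each, take 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Convert all six readings to amounts, sum by class and divide by 120 mL.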